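Dual-energy CT is meant to identify and quantify a material from how it absorbs X-rays at two energies. Software designed for iodine adjusts for body size as iodine requires. Calcium needs less adjustment, so it is overcorrected, and even low-noise scans give wrong concentrations. A method can apply its original subject's properties very consistently to something that lacks them.

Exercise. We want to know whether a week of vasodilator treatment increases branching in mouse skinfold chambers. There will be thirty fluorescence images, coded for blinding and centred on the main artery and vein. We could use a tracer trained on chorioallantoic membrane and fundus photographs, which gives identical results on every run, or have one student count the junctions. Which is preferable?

Solution. Like the CT software, the tracer brings assumptions from a different subject, and repeatability cannot reveal the resulting bias. The training photographs stand where iodine stood, and the broad fluorescent vessels where calcium stood. Because the drug widens vessels, the error may grow in the treated group, and dilation would be reported as new branches.

The particular failure is that this kind of tracer can mistake a single thick vessel for a tangle of thin ones, perhaps through unfamiliar width or texture, and can count one fork several times. Totals can be around ten times a person's, although length agrees and the overlay seems fine. That figure rests on little evidence and cannot serve as a divisor.

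Choose the student, fix beforehand whether capillaries count, and allow about twelve minutes per image, or six hours altogether. Before automating later batches, examine the widest vessels in both groups at high zoom, looking for links within the lumen and duplicate markers at forks.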